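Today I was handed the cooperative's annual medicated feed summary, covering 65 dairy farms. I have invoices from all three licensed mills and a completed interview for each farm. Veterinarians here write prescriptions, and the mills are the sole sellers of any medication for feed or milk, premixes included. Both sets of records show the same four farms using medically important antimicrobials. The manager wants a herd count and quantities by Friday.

Could both sources be overlooking the same farms? That happens where veterinarians sell premixes themselves, because those sales bypass the mill and producers may not mention them. Here only the mills sell these products, and I have invoices from all three. Any filled prescription is already in my files, so clinic sales records would add no farms.

I will report four of 65 farms, supported by the interviews. For each delivery, grams of drug are kilograms of feed × mg/kg ÷ 1000. I will sum these by drug and label them as amounts purchased.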